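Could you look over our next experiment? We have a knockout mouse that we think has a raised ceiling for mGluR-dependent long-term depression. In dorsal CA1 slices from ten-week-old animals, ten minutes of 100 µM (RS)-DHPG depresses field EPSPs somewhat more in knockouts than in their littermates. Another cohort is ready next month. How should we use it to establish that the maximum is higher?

Both genotypes have only seen 100 µM. In adult rat dorsal CA1 that is near the EC50, roughly 120 µM, and maximal depression takes about 1 mM. If mice are similar, your knockout could have an ordinary ceiling and simply respond to less drug. The rat evidence is thin and may not transfer, so locate the plateau yourself.

Assign separate, identically cut dorsal slices from each genotype to vehicle, 10, 30, 100, 300, 1,000 or 3,000 µM. Dissolve the drug freshly in saline and check the pH. Collect input/output curves beforehand and 40 minutes after washout, regress EPSP slope on fibre volley amplitude, and calculate LTD (%) = 100 × (1 − gradient after / gradient before).

Fit LTD = maximum × C^h / (EC50^h + C^h), where C is concentration and h is free. Test maxima and EC50 values separately with extra sum-of-squares F tests. Your claim requires a higher, well-constrained maximum, with 1 and 3 mM agreeing within each genotype. Finally, check selectivity at those concentrations: volleys should hold steady, and combined mGlu1 and mGlu5 antagonists should prevent the depression.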